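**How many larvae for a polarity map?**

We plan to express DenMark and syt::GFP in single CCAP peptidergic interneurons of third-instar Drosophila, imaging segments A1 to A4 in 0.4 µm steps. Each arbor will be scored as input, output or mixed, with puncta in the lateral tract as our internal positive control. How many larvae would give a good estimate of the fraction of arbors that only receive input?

**Best answer**

Before choosing a number, notice that "only input" rests on one marker's silence, while output comes in more than one form. A detector proven on one form may overlook another, and replication merely repeats the omission. On blots of HIV envelope protein, antibodies can stain a free subunit strongly yet, for unknown reasons, miss the probable precursor that contains it.

Your two forms are peptide-filled dense-core vesicles and small clear vesicles carrying classical transmitter. If you miss the second, mixed arbors get counted as pure inputs, and more larvae just tighten the interval around an inflated fraction.

In CCAP cells, syt::GFP probably follows mainly the peptide pool, and DenMark-rich midline arbors with little of it still make output synapses. Bright lateral puncta can't validate those blanks, because that tract is rich in peptide.

Run a pilot with nsyb::GFP in parallel clones, staining both sets for CCAP. Score DenMark plus nsyb::GFP without peptide as probably mixed, and reserve "input" for arbors lacking both vesicle reporters. Confirm disputed regions by serial-section immunogold electron microscopy. Then calculate your sample size from the variation between larvae in those revised scores.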